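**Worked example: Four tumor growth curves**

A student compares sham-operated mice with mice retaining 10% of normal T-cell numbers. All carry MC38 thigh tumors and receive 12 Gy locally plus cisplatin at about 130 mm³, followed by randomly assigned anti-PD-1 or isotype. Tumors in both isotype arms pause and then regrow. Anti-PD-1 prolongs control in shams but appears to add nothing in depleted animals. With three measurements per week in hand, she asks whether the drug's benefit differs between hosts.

The standard factorial analysis answers her question. Host comparisons can mislead when anti-PD-1 is given alone against just-palpable MC38, which even a depleted T-cell pool can control. They also fail when tumors are so resistant that shams gain nothing. Such cases call for piloting several starting sizes and, if necessary, adding chemoradiotherapy.

These animals already had established tumors and chemoradiotherapy, and the shams show an added antibody benefit. No redesign is needed.

She should fit log volume in a mixed model with host, treatment, time and all their interactions as fixed effects, allowing each mouse its own intercept and slope. The time term should accommodate the pause and regrowth. The host × treatment × time interaction tests whether the benefit differs, and she should report the estimated difference with its confidence interval. Significance in one host and its absence in the other would not establish that difference.

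A convincing interaction supports weaker blockade after chemoradiotherapy in severely lymphopenic mice. Because MC38 responsiveness varies across laboratories, she should confirm it in the customary independent repeat.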